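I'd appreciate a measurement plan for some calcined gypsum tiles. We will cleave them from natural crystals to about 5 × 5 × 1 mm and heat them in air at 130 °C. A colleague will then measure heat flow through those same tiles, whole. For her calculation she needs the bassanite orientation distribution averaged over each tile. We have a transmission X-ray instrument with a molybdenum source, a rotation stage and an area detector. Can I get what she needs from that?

You can, and bulk diffraction of each intact tile is the right choice. It would fall short if you wanted to know whether orientation can survive dehydration at all. Large crystals give unoriented bassanite in bulk, while gypsum ground before heating gives locally single-crystal electron patterns. Your colleague, however, needs the average for the very tiles she will use, and grinding would erase it.

1. Mark an edge on each tile so that the diffraction and heat-flow measurements share a reference direction.
2. Record a rotation series before heating to locate the gypsum axes relative to that mark.
3. Heat the tiles as planned and cool them in a desiccator. Handle them gently and keep them dry during measurement.
4. Mount each tile whole. Collect frames over a wide range of rotations, at enough positions to represent the whole area, and remount about a second axis if coverage is incomplete. Measure the empty holder too.
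5. Identify the phases present. Use only bassanite reflections that are clear of gypsum peaks, since unconverted parent material can pass for aligned product. Tell your colleague about any gypsum that remains.
6. Subtract the background and correct for changes in absorption and illuminated volume as the tile turns.
7. Extract the intensity around several bassanite rings, build pole figures and fit the orientation distribution.

Expect little or no preferred orientation, even if the faces show parallel needles. That behaviour is known for one pure natural gypsum, so let your own measurements supply the values. Rings that stay even as the tile rotates indicate a random average, while arcs indicate texture. A random average leaves room for small ordered domains, but it is still the quantity she asked for.

Send her the measured distribution for each tile, referred to its marked edge, along with the intact tiles in a dry container.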